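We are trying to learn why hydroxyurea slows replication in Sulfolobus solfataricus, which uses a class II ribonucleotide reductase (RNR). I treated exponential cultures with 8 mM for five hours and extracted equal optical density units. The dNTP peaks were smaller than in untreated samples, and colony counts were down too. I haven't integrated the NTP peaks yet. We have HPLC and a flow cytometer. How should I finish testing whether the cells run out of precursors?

Those smaller peaks may reflect death. Dead cells still scatter light after losing their nucleotides, so equal optical densities can contain very different numbers of intact cells. At this dose, be prepared to lose a third or more of your viability.

1. Predict supply and demand separately. Hydroxyurea should largely spare class II RNR, so slower replication ought to leave surplus dNTPs.
2. Repeat with 0, 2, 5 and 10 mM at two, four and seven hours. Record viability, intact cell counts and DNA content. Find the mildest condition that slows replication, since it will be easiest to interpret.
3. Filter about 3 × 10¹⁰ cells per sample into ice-cold 10% trichloroacetic acid containing 15 mM MgCl₂. Measure all four dNTPs and all four NTPs.
4. Establish whether summed NTPs follow intact cell number. Everything afterward depends on this, because an NTP rise would make your ratios suggest scarcity, and a fall would exaggerate accumulation.
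5. If they do, compute R = (dNTP/ΣNTP with drug) ÷ (dNTP/ΣNTP without drug) for each dNTP. If they don't, compare amounts per intact cell. Keep the absolute values in your figures too.
6. Consider the whole pattern. As a rough guide, expect dATP, dGTP and dTTP to double or triple relative to NTPs, while dCTP may fall by up to half, possibly through deamination. That would argue against general starvation. Low dCTP alone might slow forks but would not prove RNR inhibition. Large decreases in several properly normalized pools would point toward restricted supply.
7. Examine your cytometry for cells collecting in early S phase, as this can change mean pool sizes.

These expectations rest on thin evidence, reduced consumption has not been directly shown to be the cause, and results elsewhere are mixed. Verify the direction of each change in independent cultures before settling on a mechanism.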